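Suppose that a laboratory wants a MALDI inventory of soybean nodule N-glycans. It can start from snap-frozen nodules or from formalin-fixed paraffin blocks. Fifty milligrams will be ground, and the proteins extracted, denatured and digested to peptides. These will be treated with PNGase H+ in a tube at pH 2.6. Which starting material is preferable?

Core α1,3-fucose, the familiar obstacle in plants, does not stop this enzyme.

The choice resembles one in imaging, where an unsecured substrate can be washed from a surface or dry out of an enzyme's reach. Such effects probably explain why frozen nodule sections can give no glycans. Imaging therefore defaults to fixed paraffin sections, dried straight after acidic retrieval, with a pilot check because laboratories' results vary.

Both explanations require a section, however, and this experiment has none. Dissolved protein is collected, and its glycans meet the enzyme on soluble peptides in acidic buffer. Crosslinking would only hinder extraction. The laboratory should use the snap-frozen nodules, grind them cold, and carry out the usual release in solution.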